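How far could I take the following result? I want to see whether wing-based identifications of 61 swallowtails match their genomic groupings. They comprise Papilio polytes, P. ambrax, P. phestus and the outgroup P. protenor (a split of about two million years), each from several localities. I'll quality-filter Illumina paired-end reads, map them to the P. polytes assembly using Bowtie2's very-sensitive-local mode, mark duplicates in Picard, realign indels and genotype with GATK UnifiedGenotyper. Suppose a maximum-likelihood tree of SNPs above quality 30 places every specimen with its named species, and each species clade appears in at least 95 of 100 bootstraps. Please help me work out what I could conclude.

Picture a P. protenor read arriving at the P. polytes reference. After two million years, it carries perhaps a few mismatches per hundred bases, as a rough estimate. Sensitive local alignment will usually place it, clipping an awkward end if necessary. A read from a fast-evolving or repetitive region may be lost, so your outgroup will probably have more missing genotypes and some bias towards reference alleles. To manufacture your result, though, that loss would have to overwhelm the many well-mapped SNPs and sort all 61 specimens by their wing identifications. It is much more likely just to distort branch lengths.

A read that maps may also carry an introgressed allele, whose history gets outvoted in a concatenated tree. High bootstraps can therefore coexist with gene flow, but that doesn't undo the predominant genomic grouping.

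You could conclude that wing identifications match genomic groupings for all 61 specimens, and that each named species forms a well-supported clade across the localities sampled. That supports using these wing characters for those populations. Reproductive isolation, absence of hybridisation and divergence times would need separate analyses.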